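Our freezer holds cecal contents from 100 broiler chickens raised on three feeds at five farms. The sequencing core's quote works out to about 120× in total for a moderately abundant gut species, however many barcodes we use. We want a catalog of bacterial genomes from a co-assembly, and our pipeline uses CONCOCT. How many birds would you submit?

Most people would submit every bird to get more abundance contrasts, but that leaves just 1.2× apiece. CONCOCT fits Gaussians to log coverage after adding pseudocounts, an approximation that fails when many contigs receive almost no reads.

For your pipeline, I would begin with 15 birds, one per feed and farm, at 8× each. Assemble them together, then calculate coverage bird by bird. Collapsing them into one profile throws away the contrasts you paid for.

The cost is that you may miss species found only in omitted birds. If those matter, submit all 100 and switch to MetaGen. It fits a multinomial mixture to each bird's raw read counts on contigs over about 1 kb, so additional shallow samples tend to help. It still struggles with species whose abundances track each other.

Experience varies between labs, and 15 is only a first guess. Simulate a cecal community at 120× shared among 5, 10, 20, 40 and 80 birds, run your binner, and let precision, recall and adjusted Rand index decide.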